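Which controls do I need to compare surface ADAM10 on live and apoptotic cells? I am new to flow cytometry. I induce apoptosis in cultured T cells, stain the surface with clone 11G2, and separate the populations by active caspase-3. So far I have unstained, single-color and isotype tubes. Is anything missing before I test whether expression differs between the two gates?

The most important addition is a second way of detecting ADAM10. Expect that 11G2 may leave your apoptotic gate almost unstained, even when shedding by ADAM10 has increased. It recognizes the disintegrin domain, which exposed phosphatidylserine is thought to pull down against the cell surface. None of your tubes distinguishes concealed protein from missing protein.

Pick an antibody to another extracellular epitope. Confirm that it is negative on knockout cells and agrees with surface biotinylation and immunoblotting of sorted, intact live and apoptotic cells, since it could be concealed as well.

Run both antibodies in parallel on cold, unfixed cells with a fixable viability dye, then fix, permeabilize and stain caspase-3. Exclude dye-positive events. For each antibody, compute R = (apoptotic signal − apoptotic background) / (live signal − live background).

If both fall similarly, surface loss is probably real. If 11G2 falls much further, masking is likely. This check matters because the mechanism has only indirect support. Without it, you can report 11G2 epitope accessibility but cannot determine abundance.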